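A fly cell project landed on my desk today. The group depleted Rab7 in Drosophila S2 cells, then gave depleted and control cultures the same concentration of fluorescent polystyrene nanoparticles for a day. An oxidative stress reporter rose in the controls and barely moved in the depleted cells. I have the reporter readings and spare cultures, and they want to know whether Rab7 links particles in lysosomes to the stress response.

The usual approach compares responses at one dose and credits any missing response to the gene. That exaggerates its downstream role if the altered cells never receive the cargo. TFEB/TFE3 double-knockout fibroblasts, for instance, can accumulate less dextran and no detectable extra cholesterol from liposomes, even when fed. That evidence is thin and labs disagree, so I must check delivery in our fly cells.

1. I will test several doses and times in both cultures with matched vehicle, going higher for depleted cells.
2. I will wash the cells and measure particle fluorescence, including early times before retention differences build up. Load is treated minus vehicle signal, each per milligram of protein. Imaging must confirm that particles reach lysosomes.
3. Alongside, I will give a short pulse of dextran bearing a pH-insensitive dye in another color. Shared imaging settings must leave controls unsaturated and depleted cells above background.
4. The decisive step is choosing a concentration for each culture that gives the same load, ideally at several levels. I will adjust concentration before time, since duration also shapes stress. I will check vehicle toxicity at every dose and retain an equal-dose comparison for Rab7's total effect.
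5. In the main experiment, I will remeasure load and fit response = genotype + load + genotype × load across the overlapping range, with depletion status as genotype. One shared curve would point to delivery, while separate curves would support a role after uptake.
6. Without overlap, I will call the question unresolved and try another delivery route, or load cells before acutely removing Rab7.
7. I will seek independent evidence that particles engage the pathway in controls. For a transcription factor, that would mean nuclear entry and target induction, but Rab7 needs its own activity readout. Rescue alone cannot settle this, because it might just restore uptake.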